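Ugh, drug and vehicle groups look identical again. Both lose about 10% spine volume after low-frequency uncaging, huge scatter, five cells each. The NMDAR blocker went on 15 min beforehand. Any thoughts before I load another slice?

I'd fix the induction first. A noisy 10% loss in vehicle is too little to reveal a block with five cells, and you'd like around 25%.

Run the next slice without drug. Try 90 pulses at 0.1 Hz in zero magnesium, 0.3 mM calcium and TTX, with power set for roughly 10 pA uEPSCs. Choose small to medium spines at a consistent depth, take three baseline stacks and follow for 30 minutes. Check unstimulated neighbors in your existing images too. If they also lose 10%, suspect bleaching or drift.

Also, which blocker is it? Shrinkage can persist in MK-801 or 7-chlorokynurenate, because glutamate binding can drive it without ion flow. The allosteric GluN2B inhibitor Ro 25-6981 may miss it for the same reason. Once vehicle works, interleave 50 µM D-APV, which blocks the glutamate site and for which 15 minutes is plenty, and aim for 10 to 12 cells each.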